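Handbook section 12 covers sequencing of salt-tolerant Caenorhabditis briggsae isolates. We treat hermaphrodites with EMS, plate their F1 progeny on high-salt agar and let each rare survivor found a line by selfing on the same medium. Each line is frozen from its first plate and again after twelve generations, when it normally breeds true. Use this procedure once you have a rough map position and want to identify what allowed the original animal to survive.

1. Sequence the first, unbackcrossed freeze alongside the parent, even if one gene rescues the later line. An F1 can survive by being heterozygous for two recessive mutations in one pathway. If one suffices when homozygous, selection fixes it while a lethal or sterile partner disappears.

2. Keep heterozygous and homozygous missense, nonsense, splice and frameshift calls, including those in essential genes. Accept read fractions well below 0.5 and variants missing at generation twelve, because that is how a declining partner looks.

3. Knock down every mapped candidate on salt, using an RNAi-sensitive background. Continue past the first hit, since two genes may contribute. Negative results exclude nothing.

4. Recreate the leading allele and test both zygosities. If heterozygotes survive as the founder did, it is dominant and you can stop.

5. Otherwise, compare double heterozygotes with both singles at the original salt concentration. Score many, because survival may be weak. Evidence for partner loss is thin, so this direct test matters.

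6. Balance lethal or sterile alleles and genotype after thawing, since selfing purges them.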